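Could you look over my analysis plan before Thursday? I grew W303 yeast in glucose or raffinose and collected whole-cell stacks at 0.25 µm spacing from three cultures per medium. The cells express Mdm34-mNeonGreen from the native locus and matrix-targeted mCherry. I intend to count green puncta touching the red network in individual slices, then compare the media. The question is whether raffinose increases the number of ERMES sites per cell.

Your plan is sound. Reporter identity becomes a concern with C-terminally tagged Mmm1, which gives puncta lacking both mitochondria and partner subunits in roughly a quarter of cells, even when growth and averages seem fine. You have tagged Mdm34 and are already scoring against a matrix signal, so that concern does not apply. Count as you proposed, using the same detection settings and adjacency rule for both media. Calculate the mean per cell for each culture, then report the difference between media with a confidence interval, treating cultures as the replicates.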